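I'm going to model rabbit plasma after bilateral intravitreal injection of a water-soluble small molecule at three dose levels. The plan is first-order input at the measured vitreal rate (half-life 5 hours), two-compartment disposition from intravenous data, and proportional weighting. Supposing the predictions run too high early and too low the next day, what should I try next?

Best answer: Look at where you've used a disappearance rate as an appearance rate. That substitution fails when something stores material in between, since storage removes it from the early curve and returns it later.

Your hypothetical residuals have that pattern. Drug probably can pause between vitreous and blood, shifting even a quickly eliminated molecule's peak from about 2 hours to 10–24. Refitting clearance or vitreal decay would conceal this by distorting rates you already know.

Other groups get mixed results, including early peaks, so compare both structures. Insert a transit amount B, with dB/dt = k1·A − k2·B, where A is the vitreal amount and k2·B feeds plasma. Simulate k2 from a third to three times k1, and sample closely from the first hour through 24 hours, ending no earlier than 30. Confirm dose proportionality, fit one shared k2 with the other rates fixed, and check whether the rise, peak and tail improve.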